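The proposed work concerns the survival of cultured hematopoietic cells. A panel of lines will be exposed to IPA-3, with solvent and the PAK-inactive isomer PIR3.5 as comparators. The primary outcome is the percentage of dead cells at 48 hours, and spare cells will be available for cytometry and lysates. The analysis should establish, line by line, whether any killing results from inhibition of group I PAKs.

PIR3.5 toxicity varies sharply between lines and can greatly exceed that of IPA-3, so it cannot be assumed to represent off-target background. Because the supporting evidence is limited, each line will be qualified separately against solvent, using 5, 10 and 20 μM of both compounds at the study's fixed density and duration.

Near-solvent death with PIR3.5 will weigh against shared redox toxicity without demonstrating specificity. Substantial death will be tabulated as "control unusable," with no subtraction and no inference about IPA-3's mechanism. Those lines will be assessed through an unrelated PAK inhibitor and genetic depletion.

Apparent resistance will be interpreted alongside drug accumulation, which varies with line and density. Unstained cells will be analyzed after one hour at 405 nm excitation and 450 nm emission. The exposure index will be treated minus untreated mean fluorescence, all divided by cubed cell diameter.

Two-hour blots of phospho-PAK2 Ser141 and phospho-cofilin Ser3, normalized to total proteins, will verify inhibition. Killing will be classified as PAK-mediated only if an independent perturbation comparably lowers phospho-PAK and reproduces it.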